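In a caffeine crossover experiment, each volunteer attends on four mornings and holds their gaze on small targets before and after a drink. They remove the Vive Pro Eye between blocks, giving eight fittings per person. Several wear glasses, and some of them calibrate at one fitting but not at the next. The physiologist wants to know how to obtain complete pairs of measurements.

Start with how a gaze sample arises. Infrared illuminators light the eye, cameras image it, and calibration maps those images to directions. Tracking therefore needs an open infrared path, which differs from the path between display and eye. A good picture cannot prove that it is open.

A prescription stays constant between fittings, so it cannot alone explain intermittent failure. Two things do vary. Frames can push the bottom rubber flaps against the headset lenses, covering the illuminators, and moisture can condense on cool lenses.

The procedure follows from this. Warm the headset until both sets of lenses remain clear when worn. At all eight fittings, fold the flaps down, check that the frames leave them there, and calibrate with glasses on. If calibration fails, remove, inspect, and refit before declaring a block missing. Support for these fixes is informal, so record whether retries succeed.

The glasses themselves remain in the light path, so expect poorer accuracy and precision even after success. Validate each fitting with head-fixed targets, taking the mean and standard deviation of angular error from 0.5 to 1.5 seconds after onset.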